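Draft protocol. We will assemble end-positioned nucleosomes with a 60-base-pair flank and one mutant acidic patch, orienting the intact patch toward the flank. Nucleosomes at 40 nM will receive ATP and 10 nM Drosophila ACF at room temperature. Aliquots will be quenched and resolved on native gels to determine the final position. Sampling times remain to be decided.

Comments. The last aliquot will define "final", and any slower change will be recorded as no change. Horse neutrophils illustrate the danger: their oxidative burst peaks so late that recordings timed for other mammals make it look feeble.

Here a routine course would catch centering and miss the subsequent journey toward the far end. With limiting ACF, that takes overnight to days, probably owing to slow equilibration, so an early plateau would falsely suggest normal positioning.

1. Sample at 0, 1, 4, 16 and 60 minutes, and at 4, 17, 48 and 90 hours.
2. Include a 100 nM ACF reaction, with extra points at 15 and 30 seconds.
3. Require well-separated late samples to agree with each other and with that reaction. Otherwise, report direction alone.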